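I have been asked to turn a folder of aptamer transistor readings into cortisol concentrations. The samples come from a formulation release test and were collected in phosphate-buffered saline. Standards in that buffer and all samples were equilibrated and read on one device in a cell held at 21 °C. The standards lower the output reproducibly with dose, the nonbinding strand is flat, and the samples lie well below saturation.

Can I trust this curve? Cortisol is neutral, so the signal depends on the aptamer rearranging as it binds. That would worry me if calibration and measurement happened at different temperatures, since a different starting fold can cancel or invert the response. But everything here was read at 21 °C in one buffer, and the standards respond clearly. A temperature series would add nothing to these numbers. I'll fit the signed changes to S = Smax·c/(K + c), allow a negative plateau Smax, and report each concentration as c = K·S/(Smax − S).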